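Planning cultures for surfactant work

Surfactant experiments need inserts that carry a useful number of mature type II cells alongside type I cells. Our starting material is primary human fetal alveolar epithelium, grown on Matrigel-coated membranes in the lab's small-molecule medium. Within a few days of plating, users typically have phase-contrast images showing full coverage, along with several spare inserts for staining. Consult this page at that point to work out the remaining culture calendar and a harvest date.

1. Do not air-lift at full coverage. HTII-280+ type II cells mostly arrive later, and early air exposure reduces their accumulation.
2. Schedule 7–14 submerged days from plating, preferably 14, because this phase builds their numbers.
3. Then empty the upper chamber and supply the same medium from below for another 7–14 days before harvest. Air maintains the population while improving junctions and surfactant production.
4. Stain submerged spares over time for HTII-280, and move the lift to where the positive fraction plateaus. These dates come from one laboratory, so your lot may differ.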